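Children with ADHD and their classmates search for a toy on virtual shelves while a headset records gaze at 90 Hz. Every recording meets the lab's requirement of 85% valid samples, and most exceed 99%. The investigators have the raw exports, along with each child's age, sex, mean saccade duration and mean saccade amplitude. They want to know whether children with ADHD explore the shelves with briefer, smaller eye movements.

Report the comparison both with and without percent invalid samples as a continuous covariate. The reason follows from the sampling.

Samples arrive every 11 ms, so a 55 ms saccade contains about five. One brief gap can clip, divide or erase it, and longer saccades are hit more often. Since saccades fill little of a recording, even 1% loss can matter if concentrated around them.

Let L = 100 × invalid samples / all samples during search. To a first approximation:

`measured mean = true mean + b × L`

Subtracting one group from the other gives:

`measured difference = true difference + b × difference in mean L`

Passing a cutoff does not cancel that last term, which is measurement error even when ADHD causes the loss. Therefore fit `outcome ~ group + age + sex`, add L, and report both group estimates and the slope with confidence intervals.

This mechanism is plausible but unconfirmed, so plot your outcomes against L, checking that the groups overlap. A difference that fails adjustment cannot be separated from tracking quality. It may still be real, because L may also follow symptom severity.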